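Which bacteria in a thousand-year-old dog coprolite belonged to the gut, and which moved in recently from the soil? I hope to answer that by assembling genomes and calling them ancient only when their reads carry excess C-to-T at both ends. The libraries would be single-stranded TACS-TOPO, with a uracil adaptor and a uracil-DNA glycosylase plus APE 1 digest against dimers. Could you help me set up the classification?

The substitutions you want to score come from cytosines that decayed to uracil and now read as T, and they reach your classifier only if the library preserves them. Ancient TACS-TOPO libraries made with that adaptor and digest lose the 3′ signal. Your rule would then assign real gut residents to the modern group, while yield, mapping rate and 5′ damage gave no warning.

Start at the bench:

1. Obtain a short, HPLC-purified, 5′-phosphorylated first adaptor with dSpacer, a stable residue missing its base, in place of the uracil. Use 1 µL of 25 µM stock in each 25 µL ligation.
2. Copy the strand with Taq, and drop both digestion enzymes.
3. Amplify with a polymerase that tolerates uracil, giving the mix five minutes at 72°C before denaturation.
4. Look for dimers on a gel, because this design controls them less well at very low input.

Then map reads to each assembled genome and plot C-to-T against distance from each end separately. Apply your two-ended rule to these undigested libraries.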